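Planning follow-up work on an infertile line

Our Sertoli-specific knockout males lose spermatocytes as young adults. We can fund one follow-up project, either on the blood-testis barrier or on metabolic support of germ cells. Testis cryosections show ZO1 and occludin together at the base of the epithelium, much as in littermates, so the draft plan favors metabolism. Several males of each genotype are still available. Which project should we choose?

Check junction continuity in whole-mount tubules before choosing. Cryosections cut the mesh edge-on, and a badly broken network can still give basal, colocalized staining. The draft plan could therefore discard the barrier project on evidence that cannot exclude even a gross defect.

1. Remove the tunica from one fresh testis per mouse and tease the tubules apart in PBS. Process littermates alongside to reveal handling damage.
2. Apply 1 mg/ml collagenase for 5 minutes at room temperature to remove interstitial cells, then wash.
3. Preserve the tubules in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, then wash.
4. Permeabilize for 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20 to admit antibodies, then wash.
5. Reduce background by blocking for 1–2 hours in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Stain overnight at 4°C for ZO1 and WT1 to mark borders and Sertoli nuclei. Wash, add secondary antibodies for 1–2 hours, wash and mount.
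7. **Take confocal stacks through the near junctional layer and make maximum-intensity projections.** This is the decisive step, because a surface view shows whether borders connect. Leave out the far wall, which could fill gaps.
8. Examine several regions per mouse, because junctions vary with stage. If controls look fragmented, troubleshoot before interpreting mutants.
9. Section the other testis for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 stays basal.

Fragmentation confined to mutants favors the barrier project, although germ cell loss may itself alter the pattern. Continuous outlines make gross disruption unlikely, but sensitivity to mild defects is unknown. Before dropping the barrier project, assess membrane contacts by electron microscopy and sealing by interstitial sulfo-NHS-LC-biotin injection in separate testes.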